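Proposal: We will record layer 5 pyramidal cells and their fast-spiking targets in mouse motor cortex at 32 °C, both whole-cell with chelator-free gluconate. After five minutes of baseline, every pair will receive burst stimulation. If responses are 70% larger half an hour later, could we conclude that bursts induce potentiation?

Review: Your measuring solution enters the cells whose performance you are following, and such solutions can be treatments themselves. In bacterial export assays, excess unlabelled metal added to follow a tracer's exit can slow that exit, possibly by inhibiting the cells or diluting the tracer. Your pipette solution might likewise produce the change you would credit to bursts.

At rat layer 5A inputs to fast-spiking cells, presynaptic dialysis nearly doubles responses in 20–30 minutes without chelator, apparently by increasing release. Layer 2/3 inputs stay stable, so for mice this is only a suspicion. Record burst-free pairs for 50 minutes, watching for growth with fewer failures and a falling paired-pulse ratio. If they drift, replace each partner separately to see which restarts it, and begin baselines after that cell's plateau.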